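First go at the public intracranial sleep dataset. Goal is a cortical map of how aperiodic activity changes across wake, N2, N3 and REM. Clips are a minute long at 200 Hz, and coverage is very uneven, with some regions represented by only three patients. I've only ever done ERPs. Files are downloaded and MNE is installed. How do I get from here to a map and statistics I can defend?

I'd fit each channel's spectrum, map changes from wake, and treat patients as the independent units. Take one patient all the way through first.

1. Tabulate patient, channel, region, coordinates and stage. Check the montage and filters, and exclude any zero padding between segments.
2. Compute Welch spectra in MNE using 2 s windows with 50% overlap. Unlike with ERPs, you average power rather than waveforms.
3. Fit 1 to 45 Hz with specparam (FOOOF), starting with peak widths of 1 to 8 Hz, at most six peaks and a minimum height of 0.1.
4. Inspect fits in every stage. If spectra bend, as intracranial ones often do, use knee mode throughout and make knee frequency, k^(1/exponent), your primary map, flagging values outside the fitted range. It tends to be highest in wake and lowest in N3. Map the exponent too, but it may barely differ among N2, N3 and REM. Fixed mode gives a stable overall slope to report alongside, though a lower knee alone will steepen it.
5. Subtract wake within each channel, then average within patient and region so that densely implanted patients don't dominate.
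6. For each contrast, fit `change ~ region + (1|patient)` in lme4. Get regional estimates and confidence intervals from emmeans, with FDR correction across tests.
7. Plot the estimates with nilearn beside a map of patient counts. Grey out regions with fewer than about five patients, or pool into lobes if that removes too many.

Finally, repeat with a straight 30 to 45 Hz fit, because stage effects can depend on the range and model, and reviewers will ask.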